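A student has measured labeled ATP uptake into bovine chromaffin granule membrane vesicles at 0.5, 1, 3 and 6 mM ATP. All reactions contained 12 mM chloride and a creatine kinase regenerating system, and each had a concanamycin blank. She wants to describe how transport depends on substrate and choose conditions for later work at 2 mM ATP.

Start with what a filter records. At ATP concentration A and chloride concentration C, the signal is pump-dependent uptake plus background. Subtracting the blank leaves U(A, C).

Chloride first stimulates and then inhibits, so write U(A, C) = P(A) × f(A, C), where P is peak uptake and f is the fraction attained. The falling side cannot be assigned to lost driving force, since roughly two thirds of the potential signal survives when uptake has vanished.

A series at fixed chloride has the shape of P only if f stays constant. However, the peak moves to higher chloride as ATP rises. Thus 12 mM is excessive at 0.5 mM ATP but probably near optimal at 6 mM, and her curve mixes two effects.

To recover P, make f equal to one. Titrate chloride from 0 to 100 mM at every ATP level and take each maximum. Balance with gluconate and omit sulfate, phosphate and phosphoenolpyruvate, which add their own inhibition.

Finally, fit the peak positions to optimal chloride = a + b × A and interpolate to 2 mM. The line is empirical and its cause unknown, so test that prediction directly.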